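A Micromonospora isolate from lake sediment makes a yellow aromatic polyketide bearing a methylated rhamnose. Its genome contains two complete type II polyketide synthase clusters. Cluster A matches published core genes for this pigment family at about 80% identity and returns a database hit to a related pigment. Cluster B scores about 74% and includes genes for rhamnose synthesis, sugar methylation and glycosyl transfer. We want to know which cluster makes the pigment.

The sugar genes sit in B. Core genes are inherited with little change in function while tailoring genes are gained and lost. Moderate core identity therefore measures ancestry more than product. It follows that the producer can lose on every core gene and lack the hit to a related pigment. Decorations, however, require particular enzymes, usually encoded beside their synthase. So first hypothesize that B makes the whole pigment, backbone included. Evidence for this reasoning is limited and mixed across labs, so check that deleting B's ketosynthase abolishes production and complementation restores it.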